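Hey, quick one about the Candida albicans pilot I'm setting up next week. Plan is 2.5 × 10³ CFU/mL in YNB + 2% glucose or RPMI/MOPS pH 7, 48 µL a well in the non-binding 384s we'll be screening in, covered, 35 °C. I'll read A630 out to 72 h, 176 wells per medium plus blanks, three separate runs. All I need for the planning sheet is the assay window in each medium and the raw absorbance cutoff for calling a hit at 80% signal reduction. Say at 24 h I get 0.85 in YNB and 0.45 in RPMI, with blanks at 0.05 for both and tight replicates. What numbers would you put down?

For YNB, I'd put down a window of 0.80 absorbance units and a hit cutoff of A630 ≤ 0.21. For RPMI, I'd put down a window of 0.40 and a cutoff of A630 ≤ 0.13. Both apply to the 24 h read.

The window is the untreated growth signal minus the blank, so it's 0.85 − 0.05 in YNB and 0.45 − 0.05 in RPMI. If the sheet also wants signal-to-background ratios, those are 17 and 9.

An 80% reduction leaves 20% of that window, and you add the blank back to get a raw reading. That gives 0.05 + (0.20 × 0.80) = 0.21 for YNB and 0.05 + (0.20 × 0.40) = 0.13 for RPMI. The blank has to come off first because it stays there however well a compound works.

I did wonder about the non-binding surface, since it could change how the cells settle or clump, especially in RPMI at pH 7, where Candida tends to form hyphae. That might matter if you were converting absorbance into cell numbers or transferring the cutoffs to another plate type. But you're measuring signal reduction in the very plates you'll screen in, so any surface effect is already built into the 0.85 and 0.45. Patchy settling bad enough to spoil the read would show up as scatter between wells, and your replicates are tight. It doesn't alter either number.

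YNB gives you twice the window, with the cutoff sitting 0.16 above blank compared with 0.08 in RPMI, but both are comfortably usable with replicates like those. When you get to the screen, apply the same formula to each plate's own growth controls and blanks, and expect it to land near 0.21 and 0.13.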